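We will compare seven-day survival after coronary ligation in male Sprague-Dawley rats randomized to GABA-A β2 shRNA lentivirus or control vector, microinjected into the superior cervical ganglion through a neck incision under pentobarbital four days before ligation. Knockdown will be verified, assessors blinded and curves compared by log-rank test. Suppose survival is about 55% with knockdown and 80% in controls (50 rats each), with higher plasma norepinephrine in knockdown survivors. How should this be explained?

My first thought is that neck dissection, pentobarbital and injection into a ganglion could kill some rats regardless of infarction. But both groups receive all of these, including a viral vector, and allocation is random. To explain the gap, the procedure would have to kill about a dozen more of the 50 knockdown rats than of the controls. Shared injury might lower survival in both arms, but it has no reason to be so lopsided. Most procedural deaths would also occur during the four days before ligation, where they can be counted separately.

What might not cancel is the hairpin itself, through off-target silencing or toxicity. That would have to disturb one small ganglion enough to more than double mortality. Simple neuronal damage should tend to reduce sympathetic output, which fits poorly with higher norepinephrine. I consider it a less likely explanation than the verified knockdown, although a second hairpin would strengthen the attribution.

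The norepinephrine comparison is less clean, because it includes only survivors. If the rats with the strongest sympathetic drive died, selection would understate the difference. However, worse heart failure also raises plasma norepinephrine, and this ganglion supplies only a small share of it, so some of the rise could be a consequence of greater cardiac injury. That limits the mechanistic claim without affecting the survival comparison.

I would explain the result as β2 knockdown in the superior cervical ganglion worsening survival after infarction, with mortality rising from about 20% to 45%. The likeliest mechanism is that GABA-A receptors normally restrain ganglionic transmission, and losing them increases sympathetic drive to the ischemic heart, favoring lethal arrhythmias and further injury. The norepinephrine result supports that reading, while ECG telemetry and sympathetic nerve recordings would be needed to establish the route to death.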